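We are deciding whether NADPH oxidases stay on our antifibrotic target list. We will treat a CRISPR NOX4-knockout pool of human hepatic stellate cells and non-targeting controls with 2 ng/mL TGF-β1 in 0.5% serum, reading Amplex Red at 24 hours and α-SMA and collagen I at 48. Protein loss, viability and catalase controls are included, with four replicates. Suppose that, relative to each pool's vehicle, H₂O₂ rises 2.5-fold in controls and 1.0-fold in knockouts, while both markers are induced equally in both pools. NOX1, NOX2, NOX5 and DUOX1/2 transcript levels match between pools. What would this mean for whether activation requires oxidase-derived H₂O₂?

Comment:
We should first ask whether surviving NOX4 could be carrying the response, since this is a pool. If a tenth of the cells escaped editing, we would expect roughly a 1.15-fold peroxide rise, which could hide in assay noise. But so few cells could hardly supply full marker induction, and we have protein loss confirmed. Viability and catalase controls likewise make dying cells or a spurious dye signal poor explanations.

Our dose, about 80 pM TGF-β1, is probably near saturation and could conceal a modest shift in sensitivity. Still, something strictly required should be missed even under strong stimulation. We can reasonably say that NOX4, and the extracellular rise it produces at 24 hours, are dispensable for these markers under these conditions.

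Extending that to all oxidase-derived peroxide depends on what 1.0-fold means. It says TGF-β1 added nothing measurable to the knockout's own baseline at that time. If control vehicle is 100 units and treatment gives 250, knockouts could still be producing 100 throughout, from sources we haven't identified. Matching transcripts argue against compensatory upregulation, but leave the other oxidases as available as ever. NOX1 and NOX2 are switched on by subunit assembly and Rac, and NOX5 and the DUOXs by calcium, all without new mRNA.

Timing and location widen that gap. Receptor signalling starts within minutes, and we sample a day later. Peroxiredoxins consume intracellular peroxide in well under a second, so a local pulse could oxidise a nearby phosphatase while adding almost nothing to the medium where Amplex Red reports. We have no evidence that this happens, but our result would look identical if it did.

We would therefore read the experiment as good evidence against a NOX4 requirement in this culture model, with the requirement for oxidase-derived H₂O₂ unresolved. We're confident about that limit, because we never removed the other sources. NOX4 moves down our list, and the remaining NADPH oxidases stay on it as untested candidates.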